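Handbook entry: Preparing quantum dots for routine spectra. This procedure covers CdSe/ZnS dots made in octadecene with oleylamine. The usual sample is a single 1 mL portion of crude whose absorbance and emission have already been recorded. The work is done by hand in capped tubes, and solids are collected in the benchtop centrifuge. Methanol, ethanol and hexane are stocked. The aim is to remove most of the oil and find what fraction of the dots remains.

The standard cleanup is precipitation with ethanol, whose weakness is that the agglomerates do not adhere to surfaces by themselves. That matters on a flowing bed of silanized beads, where loading needs methanol to preserve an oil film that holds the dots. Here the centrifuge collects the solids, so adhesion is unnecessary and ethanol is the right choice.

1. Add ethanol until the sample stays cloudy, because it aggregates the dots while taking up oil and free ligands. If oil separates, mix in a little hexane.
2. Spin in balanced tubes until a pellet forms, since the aggregates are denser than the liquid.
3. Inspect the supernatant under ultraviolet light before decanting. A strong glow in the dots' color calls for more ethanol and another spin.
4. Redisperse the pellet promptly in a known volume of hexane, because dried pellets can be hard to dissolve.
5. Multiply the dilution-corrected first-exciton absorbance by volume, and divide by the same quantity for the crude. This gives the fraction recovered.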